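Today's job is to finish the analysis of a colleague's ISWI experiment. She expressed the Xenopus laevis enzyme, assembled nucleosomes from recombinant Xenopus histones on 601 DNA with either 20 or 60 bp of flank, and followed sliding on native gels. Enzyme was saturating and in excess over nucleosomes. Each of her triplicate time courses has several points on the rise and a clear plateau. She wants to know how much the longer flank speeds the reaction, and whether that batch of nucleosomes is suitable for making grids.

Could the histone source be distorting this? That worry arises when enzyme and histones come from divergent species, as with yeast INO80 on frog nucleosomes, where sliding is slow and a nucleotide-driven change stays hidden. Her ISWI comes from Xenopus, and so do all four histones. They already match, so there is nothing to rebuild. I will fit each course to y = p + (y0 − p)exp(−kt), with starting fraction y0, plateau p and rate constant k, and report the ratio of rates with its uncertainty. She can make grids with this batch.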